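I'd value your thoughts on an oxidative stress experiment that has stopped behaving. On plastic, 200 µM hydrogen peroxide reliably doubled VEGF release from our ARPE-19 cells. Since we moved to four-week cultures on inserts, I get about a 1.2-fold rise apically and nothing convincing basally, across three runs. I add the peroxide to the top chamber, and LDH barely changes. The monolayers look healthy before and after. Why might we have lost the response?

Most likely 200 µM is now too mild a stress. ARPE-19 cells kept confluent for weeks tolerate peroxide much better than young cultures, and your flat LDH and healthy monolayers fit that. The dose per cell has probably fallen too, because you have more densely packed cells under a small apical volume. They can clear a bolus within an hour or so, and some escapes into the untreated lower chamber. Compare nanomoles per cell in the two formats to see how large that gap is.

Check the medium as well. Pyruvate, which is in many DMEM/F12 formulations, destroys peroxide, and serum consumes it too. An aging stock would have a similar effect, so use a fresh bottle and dilute just before dosing. A modest basal response could also be hidden by the larger volume and slow passage through the membrane, so calculate total picograms per chamber and compare their sum with your result on plastic.

For the next run, I'd try 0, 200, 400, 600, 800 and 1,000 µM in both chambers, on three inserts each. Treat for two hours in medium without serum or pyruvate, then return to your usual low-serum medium and collect at 24 hours. Measure LDH and TEER alongside, and choose the highest dose that leaves both near control, since a damaged barrier lets the chambers mix. If apical exposure matters to your question, dose only the top and expect to need more.

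Include young cells on plastic under your original protocol, as that's the quickest way to separate the causes. If they also fail, suspect the peroxide or medium. If they respond and the inserts simply need more, it's tolerance or dose per cell.

On spare inserts, check HMOX1 mRNA at four to six hours. Little induction means the stress is still too weak or brief, so try repeated pulses or titrated glucose oxidase. Strong induction with flat VEGF suggests that mature monolayers really do have a smaller VEGF response.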